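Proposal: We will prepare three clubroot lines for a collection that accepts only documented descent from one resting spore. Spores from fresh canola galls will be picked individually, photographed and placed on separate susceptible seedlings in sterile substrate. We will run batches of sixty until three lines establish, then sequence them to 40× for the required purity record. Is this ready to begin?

Review: Starting from one individual means accepting many failures. That cost is often avoidable when a naturally enclosed group has so few founders that it is almost uniform already. In clubroot, the contents of one washed host cell establish much more readily and usually give a nearly pure isolate, probably because one genotype predominates inside.

That shortcut helps only when near purity is the requirement. This collection specifies ancestry, and a line started from thousands of spores could not be documented as descending from one, however clean its sequence.

Single-spore inoculation does produce such lines. Its success rate is typically under 15%, which your repeated batches accommodate, and the photographs provide the necessary record. I recommend proceeding as written, with one spore per seedling until you have three lines.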